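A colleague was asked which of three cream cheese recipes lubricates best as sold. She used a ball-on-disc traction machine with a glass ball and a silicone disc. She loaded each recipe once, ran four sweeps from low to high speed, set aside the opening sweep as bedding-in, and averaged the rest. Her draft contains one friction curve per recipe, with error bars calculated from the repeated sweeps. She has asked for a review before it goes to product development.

Repeated sweeps on one loading come from material that has been rubbed for longer and longer. In an emulsion such as cream cheese, rubbing appears to merge fat droplets into a lasting surface film, which lowers and narrows the low-speed friction peak. Recipes differ in how much they change. Her averages may therefore understate both friction and the gaps between recipes, however tight the error bars look.

The essential correction is to represent each recipe by first sweeps on fresh material. I recommend this procedure.

1. Load several fresh aliquots per recipe onto clean surfaces, with identical handling and resting time. Do no bedding-in with cheese present, and record three ascending sweeps on each.
2. Average the friction coefficient across aliquots at each speed, keeping sweep numbers apart. Give standard deviations across aliquots, or across independent batches if available.
3. Present the mean first sweep as the recipe's Stribeck curve, and plot the second and third separately.
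4. Examine each raw first sweep for a local dip before smoothing or trimming. Beyond a dip, even that sweep may describe altered cheese.
5. Calculate (μ₁ − μ₃)/μ₁ for each aliquot from its first and third peak friction values. The bias has no established general size. A small fall, unchanged peak width and no dip suggest shear stability.
6. Compare first sweeps at the peak and at speeds chosen beforehand, then check whether later sweeps preserve the ranking. Include 2–200 mm/s, the proposed eating range, where differences may be smaller.
7. Repeat the protocol with a stable Newtonian oil on new surfaces. If it drifts similarly, condition and clean the surfaces before loading cheese.

The explanation is inferred mainly from curve shapes in model spreads, so microscopy before and after sliding would be a useful check. The report should not claim that first sweeps predict mouthfeel better, since that has not been shown.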